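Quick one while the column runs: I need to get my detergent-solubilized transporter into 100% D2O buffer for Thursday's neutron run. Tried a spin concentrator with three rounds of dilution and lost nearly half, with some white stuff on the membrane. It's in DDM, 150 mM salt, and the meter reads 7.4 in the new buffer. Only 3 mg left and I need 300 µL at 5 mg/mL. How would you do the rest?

I'd switch to spin desalting, since the white deposit is probably protein that aggregated while concentrating. You can afford to lose half.

1. Spin out aggregates. If needed, concentrate once to about 7 mg/mL in H2O buffer (100 kDa cutoff if retained), mixing between short spins.
2. Equilibrate two columns in D2O buffer with 0.02% DDM. Your reading means pD 7.8, so aim for 7.0 if you wanted pD 7.4.
3. Test a little first, then pass about 350 µL through both.
4. Spin again, check A280, and save buffer for the blank.

If the test clouds, suspect D2O itself and try 10% deuterated glycerol. Alternatively, dialyse overnight against three 20 mL changes, which is gentler. Concentrated DDM micelles survive either method and scatter strongly, so bring a detergent control.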